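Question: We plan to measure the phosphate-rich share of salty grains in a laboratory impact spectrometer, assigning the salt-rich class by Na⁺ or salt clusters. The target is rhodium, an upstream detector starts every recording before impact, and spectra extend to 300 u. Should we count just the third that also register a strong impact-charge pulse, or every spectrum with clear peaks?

Best answer: Most people would ask about covering the phosphate peaks, but 300 u comfortably includes 125, 165 and 187 u.

A subtler issue is that class membership depends partly on one line. If some recordings omit it, subtypes without alternative markers get undercounted. That probably happens in Cassini's dust analyzer, where triggering on Na⁺ removes its line and phosphate-rich grains lack the clusters that identify chlorides and carbonates. There, you compare only impact-triggered spectra.

That loss requires a late start, however. Your recordings begin before any ions form, so Na⁺ is captured whatever the charge pulse. Taking a third would just waste counts. Use every clear spectrum, divide phosphate-rich by all salt-rich, and attach a binomial interval.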